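Anyone skimming results on the enzyme DTX2 could decide that its recognition domains are essential, since point mutations there impair its work on a target protein. In fact, it manages well when the domains are deleted outright. The mutated versions possibly fold badly or obstruct the rest of the enzyme.

Cell biologists face something similar when they substitute mTOR inhibitors for starvation. Either treatment turns the kinase off, but starvation brings a protein complex called AP-5 to lysosomes and the inhibitors dislodge it. The inhibited kinase lingers on lysosomes, possibly crowding it out. In neither field does spoiling a component reproduce taking it away.

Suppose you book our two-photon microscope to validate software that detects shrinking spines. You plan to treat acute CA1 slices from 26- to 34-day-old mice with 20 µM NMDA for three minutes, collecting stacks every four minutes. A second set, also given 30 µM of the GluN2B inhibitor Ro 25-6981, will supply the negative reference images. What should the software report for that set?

This reference assumes that an inhibited molecule is as good as absent, although it retains interactions that can shape the result. The drugged receptor corresponds to the mutated domain or the lingering kinase. Those examples cannot tell you which way it will behave, but for these slices the answer is known. Shrinkage needs agonist binding and the GluN2B tail, and survives allosteric inhibition that halves the current. Good software will report about 15% volume loss in both sets, and you might tune away real detections as false positives.

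We advise making the reference with conantokin-G, which competes for the GluN2B glutamate site. Incubate slices in 2 µM peptide for 40 minutes before recording, and keep it in the perfusate for the whole session. Expect a residual loss of a few percent at 50–60 minutes, and allow for it when scoring the software.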